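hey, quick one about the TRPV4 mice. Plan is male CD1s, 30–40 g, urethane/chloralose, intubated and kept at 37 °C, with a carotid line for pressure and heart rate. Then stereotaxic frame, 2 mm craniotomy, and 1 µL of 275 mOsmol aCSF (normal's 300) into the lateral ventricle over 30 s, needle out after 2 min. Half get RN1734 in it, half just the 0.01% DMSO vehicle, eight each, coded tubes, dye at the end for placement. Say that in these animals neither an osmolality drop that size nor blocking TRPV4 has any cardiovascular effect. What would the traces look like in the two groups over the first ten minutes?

Let's take away the osmotic and TRPV4 effects, as you've stipulated, and see what is left to move the traces. We have a needle, a microlitre of fluid and a little solvent.

First we have the mechanical disturbance. A mouse has roughly 35 to 40 µL of CSF, so we're adding about 3% over 30 seconds. That is appreciable within one lateral ventricle, but the fluid can move onward. For a Cushing-type pressor response, we'd need intracranial pressure to climb far enough to threaten brain perfusion, which is very unlikely with this volume and an open craniotomy. Needle entry or withdrawal could cause a brief blip, especially if anaesthesia is light, but both groups get the same handling.

Then we have the DMSO. At 0.01% it is about 1.4 mM before dilution in CSF, which is too little to expect a cardiovascular effect or to cancel the 25 mOsmol deficit. We might also get anaesthetic drift, but urethane/chloralose in a warm, intubated mouse should be fairly steady over ten minutes.

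So we should see two essentially flat, overlapping sets of traces, with pressure and heart rate staying near each animal's baseline. As a rough guide, expect wander of a few mmHg and 10 to 20 beats per minute, perhaps with a small transient around the injection or needle removal that settles within a minute or so. We wouldn't expect a sustained rise or fall, or any separation between RN1734 and vehicle.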